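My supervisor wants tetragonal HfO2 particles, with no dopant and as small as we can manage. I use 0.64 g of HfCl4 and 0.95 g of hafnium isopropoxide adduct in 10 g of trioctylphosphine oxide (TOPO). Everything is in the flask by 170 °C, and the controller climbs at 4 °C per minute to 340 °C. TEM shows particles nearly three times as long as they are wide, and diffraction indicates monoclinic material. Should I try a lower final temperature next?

What stands out is that your precursors spend over half an hour between 200 and 340 °C. Crystals probably nucleate in that interval and grow along one axis, which would explain your monoclinic rods. A lower endpoint would still leave them forming in that range.

Instead, get the solvent hot before it meets any hafnium. Blend the same two solids in a glovebox and seal them in a glass transfer vessel. Take the degassed TOPO to 390 °C under argon. Anywhere from 340 to 390 °C gives the tetragonal phase with this order of addition, and the upper end gives slightly smaller particles, which suits your goal.

Add the powder in a single portion against outflowing argon while stirring hard. Shield the flask and vent it into the hood, as the vapors are flammable and corrosive. Try a two-hour hold, using aliquots to refine it, then cool to about 80 °C and wash with acetone.

Look for an aspect ratio near 1.3 by low-dose TEM, and verify the phase by diffraction.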